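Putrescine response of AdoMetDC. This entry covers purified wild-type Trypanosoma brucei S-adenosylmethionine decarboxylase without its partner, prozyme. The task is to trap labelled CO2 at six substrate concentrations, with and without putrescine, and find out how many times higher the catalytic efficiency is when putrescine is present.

1. Prepare 20–40 µM enzyme in 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. Split this one mix so that the arms match.

2. Add 4 mM putrescine to one arm and an equal volume of buffer to the other.

3. Hold both at 37°C for 2 h without substrate. This step matters most. The enzyme reportedly reaches full activity with putrescine after this preincubation, while basal activity stays the same, so measuring straight after mixing risks understating stimulation.

4. Start both arms with substrate and measure initial rates. Divide kcat/Km with putrescine by kcat/Km without it. Expect about 20-fold, which is the whole effect of putrescine and not the gain from waiting.

5. Shorten the wait only after testing, because the minimum time is unknown. Compare a brief warm-up with 2 h for both arms, using short assays well below Km.

6. Record the preincubation conditions beside the ratio so that others can reproduce it. For a first measurement, use the full 2 h.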